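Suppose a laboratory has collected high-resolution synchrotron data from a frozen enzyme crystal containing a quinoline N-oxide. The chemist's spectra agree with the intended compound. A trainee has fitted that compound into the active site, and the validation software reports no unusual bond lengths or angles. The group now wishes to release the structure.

**1. What do the spectra and validation leave open?**

They leave the crystal's contents unproven. Spectra describe the stock, and tidy geometry largely reflects restraints. The oxygen may have moved from nitrogen to carbon, with the 2-quinolone the expected product. This appears to happen during exposure, but observations are too few to establish cause or frequency.

**2. Which check matters most?**

Find the oxygen in a simulated-annealing omit map calculated without the ligand or surrounding waters. Establish the ring orientation from its shape and substituents first, so that a flip is not mistaken for chemistry. Negative difference density on the modeled oxygen suggests simple loss only when it stands alone. Paired with positive density 1.2–1.4 Å from an adjacent carbon, it suggests migration. Then refine separately restrained isomers under one protocol, weighing nearby peaks, relative oxygen B-factors and hydrogen-bond partners rather than R-free.

**3. What should be released?**

Release the molecule the map supports, correctly defined, and identify the compound originally added. Include both isomers only if both oxygen sites have density. When the map cannot separate them, release the N-oxide with that caveat.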